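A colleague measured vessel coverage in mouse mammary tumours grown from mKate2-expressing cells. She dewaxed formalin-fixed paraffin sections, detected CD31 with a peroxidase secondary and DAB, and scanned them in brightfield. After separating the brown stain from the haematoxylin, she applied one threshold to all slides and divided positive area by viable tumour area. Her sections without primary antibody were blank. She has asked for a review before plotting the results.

Her measurement is sound. Tissue expressing mKate2 needs extra care when it is read by red fluorescence, because the protein can survive paraffin processing and add to the area assigned to Alexa Fluor 594. She measured DAB in brightfield, however, where the image records absorbed light. Any surviving fluorescence contributes no brown deposit, so she needs neither new staining nor a reporter correction.

She should make the usual check that the selected pixels follow vessels, keep her common threshold, and plot one area fraction per tumour.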